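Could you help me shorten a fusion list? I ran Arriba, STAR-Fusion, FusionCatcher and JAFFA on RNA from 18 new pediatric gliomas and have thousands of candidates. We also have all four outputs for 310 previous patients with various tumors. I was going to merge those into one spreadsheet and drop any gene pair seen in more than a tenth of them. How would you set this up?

Give each caller its own column, for old patients and new. In a merged list, one program's habitual false calls can push a real glioma driver over your cutoff.

First keep candidates supported by at least two callers, tuning that number on confirmed positives. Then count previous patients with that same agreement within one sample and divide by 310. Apply your 10% limit to this fraction, after checking that your commonest driver sits well below it. When a pair recurs in just one program, discount that program's vote and examine what the others found.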